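A perception researcher would naturally expect two questions about one illusion to rise and fall together. Yet when a visible real hand and a rubber hand are stroked together, using a wrong-sided dummy reduces ownership while apparently preserving doubled touch. Averaging the answers can hide the loss.

Plant pathologists may expect the same unity of symptoms. But a resistance gene can keep infected leaves green without stopping their curling, and a combined rating then gives it little credit. Both scores shrink a real effect by including something that doesn't follow it.

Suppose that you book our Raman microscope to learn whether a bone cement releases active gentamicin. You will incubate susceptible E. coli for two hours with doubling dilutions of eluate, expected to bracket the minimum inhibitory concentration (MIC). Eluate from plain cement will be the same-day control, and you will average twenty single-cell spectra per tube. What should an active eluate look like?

Twenty cells are no more bound to agree than questionnaire items or symptoms. Around the MIC, roughly half respond, as ownership and leaf colour do, while the others remain as they were. Bacteria add a complication: some responders gain nucleic-acid intensity and lose protein intensity, and others do the opposite. An active eluate can therefore give a nearly flat mean difference, and you would underrate the cement.

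Averaging only the responders would still cancel signal, and a linear classifier cannot capture both extremes. We advise exporting every spectrum and subtracting the control mean from each after background correction and normalisation. Train a radial-kernel support vector machine on control cells and cells given known inhibitory doses. Label each eluate-treated cell, then take a majority vote per dilution. The last dilution voting "effect" should hold roughly one MIC, which you should confirm with gentamicin standards in plain eluate.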